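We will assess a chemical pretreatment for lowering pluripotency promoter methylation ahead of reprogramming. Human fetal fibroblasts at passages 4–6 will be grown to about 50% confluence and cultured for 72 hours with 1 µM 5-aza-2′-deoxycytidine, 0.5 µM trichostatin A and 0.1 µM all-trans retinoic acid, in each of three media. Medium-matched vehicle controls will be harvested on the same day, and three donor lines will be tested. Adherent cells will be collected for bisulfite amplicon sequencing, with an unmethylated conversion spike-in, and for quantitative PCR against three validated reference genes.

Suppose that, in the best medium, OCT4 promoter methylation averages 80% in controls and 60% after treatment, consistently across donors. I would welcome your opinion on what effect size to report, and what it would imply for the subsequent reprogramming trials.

Your result depends on how much DNA replication occurs while the drug is active. Decitabine works mainly by entering new DNA and trapping DNMT1, and it decays in warm medium over roughly half a day to a day. Meanwhile, 0.5 µM trichostatin A will slow cycling, and 50% confluence leaves room for only about one doubling. Still, one complete round without maintenance methylation would take 80% to 40%. Reaching 60% needs only about a third of the starting cells to replicate once in that way, which is plausible even with substantial arrest. Arrest would limit the effect, but would not itself produce it.

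Toxicity also raises the possibility that you are selecting cells that were already less methylated. Even in the extreme case where 20% of cells were wholly unmethylated and all survived, you would need to lose roughly 60% of the methylated cells to reach your result. Some death is likely at these doses, but there is little reason for it to track OCT4 methylation so tightly in three donors. Direct inhibition of methylation is much the simpler explanation.

I'd report a reduction of 20 percentage points, from 80% to 60%, or 25% in relative terms, with the paired donor values and their interval. Give the results for all three media, since picking the best may slightly flatter the estimate, and state that this describes the adherent cells after the combined treatment, alongside viable cell yield.

This is real but partial demethylation, and it justifies taking that medium into reprogramming trials. The promoter remains mostly methylated, so OCT4 may stay nearly silent, and hemimethylated sites can be restored after washout. Start reprogramming soon after removing the drugs, seed equal numbers of viable cells, and compare colony yield with vehicle pretreatment. The methylation change alone does not predict how much efficiency will improve.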